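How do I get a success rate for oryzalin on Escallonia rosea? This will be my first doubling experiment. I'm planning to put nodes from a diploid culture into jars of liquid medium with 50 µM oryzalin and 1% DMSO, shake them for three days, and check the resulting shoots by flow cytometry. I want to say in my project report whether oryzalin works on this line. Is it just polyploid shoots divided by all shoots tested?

That fraction tells you what you recovered. To learn what oryzalin added, you need jars that get everything except oryzalin. A few tetraploids and mixoploids appear in E. rosea after drug-free shaking with solvent, enough to make a useless treatment look mildly successful. This is known from one accession, so measure it in your line instead of borrowing a correction.

1. Cut nodes from one stock and assign them with random numbers, using several jars per group. Every jar gets 1% DMSO, the same three days of shaking and the same aftercare.

2. Plan for about 60 live controls at the end. Shaken nodes can suffer heavy losses, so cut plenty extra.

3. If material allows, run 0, 50, 150 and 250 µM at constant DMSO. A clear rise with dose is evidence for the drug. Keep the zero whatever else you drop, as yield may already have plateaued at 50 µM.

4. Test one shoot per surviving node in every group, and tally tetraploids and mixoploids separately.

5. For each class, calculate d = a/n − b/m, where a of n treated shoots and b of m controls belong to that class. Get a 95% interval for d. The Newcombe option in a statistics package copes well with low counts. If jars differ markedly, use an analysis that allows for jar effects.

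6. Look at the controls themselves. If all 60 are diploid, background is probably under 5%, and a yield well above that can stand nearly unchanged. If some are polyploid, you have shown that background exists, though not where it comes from, and d allows for it.

In your report, say that oryzalin worked if d is clearly above zero or yield clearly rises with dose. If you get polyploids but neither pattern, write, "Polyploids were recovered, and the contribution of oryzalin is unresolved."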